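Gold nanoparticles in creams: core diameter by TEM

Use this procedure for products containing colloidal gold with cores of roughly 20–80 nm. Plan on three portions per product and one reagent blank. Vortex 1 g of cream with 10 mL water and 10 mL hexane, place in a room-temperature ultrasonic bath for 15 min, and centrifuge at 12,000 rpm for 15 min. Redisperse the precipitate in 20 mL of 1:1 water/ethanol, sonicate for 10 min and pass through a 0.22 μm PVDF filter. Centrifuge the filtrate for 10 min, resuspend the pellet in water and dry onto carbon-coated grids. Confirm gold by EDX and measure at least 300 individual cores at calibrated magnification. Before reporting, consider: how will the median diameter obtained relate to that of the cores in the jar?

The median should closely match that of the cores in the jar, within normal calibration and sampling error. Extraction would distort it if it fused, broke or reshaped the cores, but that takes considerable heat, an etchant or far more intense mechanical treatment. Water, ethanol and hexane do not dissolve gold, and 25 minutes of mild sonication will not fragment solid 20–80 nm particles. Pelleting and drying can bring cores into clusters, but their outlines remain distinguishable and each is measured separately. Cores of this size sediment readily and are well below the filter's pore size. Report the median and interquartile range for each portion, with the number of cores measured.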